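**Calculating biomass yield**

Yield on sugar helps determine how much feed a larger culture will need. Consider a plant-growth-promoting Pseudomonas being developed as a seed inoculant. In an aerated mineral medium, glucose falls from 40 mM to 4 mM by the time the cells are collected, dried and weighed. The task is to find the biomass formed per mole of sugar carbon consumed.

The customary calculation divides biomass gain by glucose carbon lost, but this counts extracellular gluconate as consumed. Such bacteria can leave most of their glucose in that form for later use, and a missing glucose dehydrogenase annotation does not exclude it. Instead, measure S = glucose + gluconate + any 2-ketogluconate in starting medium and harvest supernatant, in mM. Divide biomass gain in mg/L by 6 × [S(0) − S(t)] to obtain grams per mole of carbon. Should 24 mM gluconate remain here, the true yield would be three times the apparent one.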